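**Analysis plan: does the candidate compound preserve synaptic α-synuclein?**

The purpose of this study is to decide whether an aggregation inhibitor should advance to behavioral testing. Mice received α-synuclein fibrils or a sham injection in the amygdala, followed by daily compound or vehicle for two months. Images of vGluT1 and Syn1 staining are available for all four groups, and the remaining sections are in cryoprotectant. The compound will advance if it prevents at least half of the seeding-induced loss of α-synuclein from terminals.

**Rationale.** Syn1 alone cannot support this decision. Its epitope (residues 91–99) adjoins the fibril core, so a compound that alters aggregation might restore antibody access without restoring protein.

**Staining.** Each animal will contribute three consecutive series. Two will combine vGluT1 with either Syn1 or the C-terminal antibody Syn9027. The third will assess pSer129 pathology, kept apart to avoid competition at the C-terminus.

**Endpoint.** Background-subtracted intensity within vGluT1-defined terminals will be averaged by animal. Separately for each antibody and treatment, loss equals 100 × (1 − seeded mean / sham mean). Protection equals 1 − (loss with compound / loss with vehicle). Terminal density will also be reported. Positive fractions, scored against fixed antibody-specific negative-control thresholds, will be secondary because they can exaggerate moderate changes.

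**Decision.** Advancement requires depletion in vehicle-treated mice and protection of at least 0.5 with both antibodies. Benefit confined to Syn1 will be recorded as a possible change in masking. That mechanism is not established, so we will also examine threshold dependence and compare the antibodies' labeling of sham tissue.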